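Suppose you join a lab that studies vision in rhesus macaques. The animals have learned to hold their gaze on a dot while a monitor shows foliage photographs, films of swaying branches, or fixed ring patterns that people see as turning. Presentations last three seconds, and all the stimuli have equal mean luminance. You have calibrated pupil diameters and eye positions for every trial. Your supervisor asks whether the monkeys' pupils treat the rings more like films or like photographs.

The detail that should catch your eye is the equal luminance. With overall light level matched, the beginning of the trace may already tell the categories apart. You will be tempted to label the first second a light reflex and delete it. But imagine that the rings make the pupil shrink and then recover. You would keep only the rising part, and announce that rings dilate the pupil just as films do.

So, above all, keep the whole presentation. Subtract each trial's prestimulus diameter and average from zero to three seconds for every category. A short shared response only dilutes the differences a little.

Next, use pilot sessions to see where the curves separate, and trim no later than that if you trim at all. In humans, expect about 350 to 500 milliseconds. That estimate is tentative even for us, so check it in your monkeys. A brighter onset may keep the reflex dominant for longer, and separation does not mean the reflex is over.

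Then fit a line, diameter equals a plus b times time, across the early divergence, with 400 to 650 milliseconds as your starting guess. Compare b between categories within each animal. A negative value shows constriction even when the average is near zero.

Decide beforehand to report means before and after two seconds too. Show the entire curves, and tell us whether removing the first second changes your verdict. If a curve flattens, check whether the pupil is near that animal's maximum.

Finally, ask what caused the difference. Show rearranged rings that look still to people, preserving luminance, colour and shapes, and ideally contrast and spatial frequency. With humans, you would collect ratings afterwards and compare those who did and did not see motion in one image, checking for similar gaze stability. Your monkeys have given no such reports, so call the response stimulus-specific and leave open what they perceived.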